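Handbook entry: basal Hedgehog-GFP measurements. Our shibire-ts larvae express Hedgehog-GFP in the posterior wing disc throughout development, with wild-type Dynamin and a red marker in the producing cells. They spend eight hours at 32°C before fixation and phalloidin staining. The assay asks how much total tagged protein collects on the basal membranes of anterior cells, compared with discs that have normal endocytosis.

Basal imaging misleads when the target is newly made Hedgehog, because protein induced together with the block forms apically biased puncta without basal buildup. Here expression is constitutive and the target is the total basal pool, whatever its age. Image basally as usual.

1. Fix promptly after removing larvae from the heat, because cooling can release the block.
2. Find the basal surface in an XZ view of phalloidin, because a curved disc can put one plane at several cell heights.
3. Collect a short stack through that surface with identical, unsaturated settings, so that intensities are comparable. Continuous membrane labelling is expected in these blocked discs.
4. Measure mean intensity in a fixed anterior region beside the red source, and subtract the value from discs lacking GFP to remove background.
5. Compare with equally warmed, unblocked discs, because temperature affects Gal4 output. Use one value per disc, since neighbouring cells are not independent.
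6. Report total basal accumulation, because these images establish neither when the protein was made nor how it arrived.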